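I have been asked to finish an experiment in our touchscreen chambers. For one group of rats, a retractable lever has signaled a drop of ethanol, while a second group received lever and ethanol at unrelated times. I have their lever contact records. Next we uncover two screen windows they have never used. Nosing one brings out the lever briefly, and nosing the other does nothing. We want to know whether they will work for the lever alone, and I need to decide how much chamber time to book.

I should book about four daily tests, all without ethanol. One could miss conditioned reinforcement, since preference may surface only in some later sessions, and only in sign-trackers, my lever-engaging rats. I'll compare active minus inactive touches between groups across days, also separating out sign-trackers. Exploring new windows might hide an early preference, but that is unproven, and brief habituation won't guarantee a first-day effect. The delay comes from one laboratory's ethanol nose-poke work, while food cues elsewhere commonly work in one session with no habituation described. I'll check the timing on our screens.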